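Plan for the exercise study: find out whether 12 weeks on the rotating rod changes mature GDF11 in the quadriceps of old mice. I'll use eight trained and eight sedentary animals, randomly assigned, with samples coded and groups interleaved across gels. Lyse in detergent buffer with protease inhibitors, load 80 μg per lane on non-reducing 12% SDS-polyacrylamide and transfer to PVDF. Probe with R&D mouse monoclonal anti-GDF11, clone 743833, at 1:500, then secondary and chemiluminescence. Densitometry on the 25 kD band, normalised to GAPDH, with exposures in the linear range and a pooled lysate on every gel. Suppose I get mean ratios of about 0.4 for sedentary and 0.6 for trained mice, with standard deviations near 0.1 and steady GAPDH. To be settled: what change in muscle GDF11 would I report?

Let's follow GDF11 from muscle to band. It starts as a precursor, is cleaved, and can remain latent with its prodomain attached. Detergent extracts the soluble pool, and SDS releases the mature dimer, which stays disulfide-linked at about 25 kD. Uncleaved precursor runs higher. Some matrix-bound protein could stay in the pellet, but training would have to shift recovery by half to explain our result, and we have no particular reason to expect that.

At the membrane, could we also be counting myostatin? Its mature domain is about 90% identical, its size is similar, and it is more abundant in muscle, so a cross-reactive antibody would matter. But clone 743833 is regarded as selective for GDF11 over myostatin. Training also tends to lower myostatin, making it a poor explanation for an increase. A recombinant myostatin lane would document that selectivity on our blots.

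Next, our anti-mouse secondary can see the animals' own immunoglobulin. On a reducing gel, light chains would land on our band. Here they remain almost entirely within IgG at about 150 kD, so their contribution should be small, which a secondary-only strip can confirm.

With steady GAPDH and linear exposures, we divide 0.6 by 0.4 and report about 50% more extractable mature GDF11 in trained quadriceps, or 1.5-fold. The difference is 0.20 ratio units, with a 95% confidence interval of roughly 0.09 to 0.31. That describes protein abundance, including dimer released from latent complexes, and does not measure signalling activity.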